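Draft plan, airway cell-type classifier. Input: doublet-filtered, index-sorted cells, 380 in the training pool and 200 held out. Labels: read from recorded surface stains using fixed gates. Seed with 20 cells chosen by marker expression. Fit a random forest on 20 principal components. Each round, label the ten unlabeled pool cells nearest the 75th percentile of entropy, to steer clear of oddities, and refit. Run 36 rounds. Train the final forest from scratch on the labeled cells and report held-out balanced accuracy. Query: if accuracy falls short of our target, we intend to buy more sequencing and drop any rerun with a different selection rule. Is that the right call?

My first question is whether the selection rule could be responsible for a shortfall. Choosing cells near the 75th percentile of entropy might postpone the most informative boundary cells, and a seed chosen by markers might miss a rare type. Either could matter if labeling stopped early.

So I count where the cells end up. There are 20 in the seed, and 36 rounds of ten add 360, making 380. That is the entire training pool. The last round takes the last ten cells whatever their entropy, so even the oddities are included. Any other rule on this schedule would finish with the same set.

Could the order leave a trace? The labels come from recorded stains and fixed gates, so they cannot drift with the model's predictions or an annotator's experience. The final forest is trained from scratch, so it inherits nothing from the earlier fits. The principal components come from expression and do not depend on labeling order. Row order could alter the particular bootstrap draws, but that is equivalent to changing the random seed. A rerun that scored better on the 200 held-out cells would be showing chance variation.

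That leaves the number of cells, the information in the features and the agreement between stains and transcripts as possible limits. With only 380 training cells, scarce airway types will have few examples, and balanced accuracy weights them as heavily as common ones. More sequenced, index-sorted cells are a reasonable way to address that, although they cannot guarantee reaching the target.

Yes, dropping the rerun is the right call, and I am confident of that because a different selection rule would produce the same final training data. Go ahead as planned, and if accuracy falls short, put the sequencing money into additional cells.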